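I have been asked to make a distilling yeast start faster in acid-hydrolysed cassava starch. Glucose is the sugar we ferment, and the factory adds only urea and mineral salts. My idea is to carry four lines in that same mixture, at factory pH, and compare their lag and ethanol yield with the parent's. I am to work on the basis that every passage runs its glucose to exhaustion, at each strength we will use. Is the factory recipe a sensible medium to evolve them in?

What I need from the medium is that each passage includes the whole job the factory wants done. I know of a case where the cheap recipe falls short. Xylose-engineered yeast adapted to acidic sulfite liquor on urea and minerals can become hardy while staying sparse, taking the hexoses and acetate and hardly touching the xylose. There I would run several lines with 10 g/L yeast extract, transfer at an OD600 of around 20 or higher, and look for those that still use xylose on the cheap supplement.

Do I have a major sugar waiting at the back of the queue? I don't. Starch gives glucose, and my cultures finish it every time. There is no xylose to strand, and a faster starter that still empties the flask is just what the factory wants. Yeast extract would add expense and adapt the cells to nutrients they will never get in production.

I will start the four lines on urea and salts at factory pH, and choose among their isolates by lag and ethanol yield.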